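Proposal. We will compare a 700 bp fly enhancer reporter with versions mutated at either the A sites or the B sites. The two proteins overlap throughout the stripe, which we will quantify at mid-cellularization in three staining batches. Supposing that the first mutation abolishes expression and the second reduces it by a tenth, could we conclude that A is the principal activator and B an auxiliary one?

Review. The argument assigns each component a function from its removal while the other remains. If one holds the other in check, the damage comes from the component left behind, and removing both can undo it. Virus-infected mice offer an example: survival can fall after depletion of either CD4 or CD8 T cells, yet stay near normal without both. The mechanism there is unknown, but the single depletions plainly fail to predict the pair.

Your supposed result is equally consistent with B being a strong repressor that A keeps inactive. A small decrease in the B mutant is no defence, as such a repressor's sites can give just that. You could be describing a silencer as a helper.

Please leave both roles unresolved until you have tested whether mutating both sets restores the stripe. Include all four reporters in every batch, with a co-stained reference. Clear recovery over the A mutant would indicate counter-repression. In that event, misexpress B ventrally with each reporter, using about 10 to 25 embryos per group. If B acts directly, repression should appear when A's sites are lost and disappear when B's are lost as well.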